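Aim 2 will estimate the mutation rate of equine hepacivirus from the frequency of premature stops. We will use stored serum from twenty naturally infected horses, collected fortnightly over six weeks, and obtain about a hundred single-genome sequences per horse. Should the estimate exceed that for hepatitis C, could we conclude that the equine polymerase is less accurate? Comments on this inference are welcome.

The inference treats each mutant in a family of genomes as a fresh error. That holds only if mutants never breed. Otherwise, the measure mixes the production of errors with their later success.

In hepatitis C, some stops are passed on, probably because functional genomes in the same cell cover for them. This may also happen in horses, in which case a few lingering defective lineages could be misreported as an inaccurate polymerase. Look for stops that span collection dates and share linked mutations.

I would rewrite the aim around independent events. Specify an initial screen for APOBEC3-type editing at tryptophan codons. Any targets it implicates should have a separate rate, with matches merged only when ancestry supports it, since editing readily repeats itself. At other sites, a hundred genomes leave negligible room for coincidence at ordinary error rates. Pool all dates, score an identical stop once per horse and founder lineage, and retain every genome in the denominator.

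Compare the result, with its exact interval, against a hepatitis C rate counted the same way. Because even stops seen once may be inherited, seek agreement from a second estimator before attributing any excess to the polymerase.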